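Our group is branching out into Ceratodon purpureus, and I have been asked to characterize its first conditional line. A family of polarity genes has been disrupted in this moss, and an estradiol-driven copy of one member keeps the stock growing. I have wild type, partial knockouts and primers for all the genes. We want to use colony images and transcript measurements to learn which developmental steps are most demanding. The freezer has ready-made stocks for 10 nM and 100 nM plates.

Those stocks could put both plates beyond everything interesting. In Physcomitrium, XVE/LexA can take a null to nearly normal growth below 1 nM, with twofold changes producing different states. That rests on one construct, and I don't know that it carries over to Ceratodon, so I need close spacing at the bottom and a check at the top.

First, I'll dilute for 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and make a 1 µM plate, keeping solvent constant. Some lines need that much, so any verdict of plateau or failure waits for it. If it gives more expression or rescue than 5 nM, I'll titrate across 1 nM to 1 µM. Transitions outside my closely spaced doses get a new twofold series.

Second, I'll preculture with inducer, trying about 1 nM, in case null tissue won't release protoplasts. After two days of regeneration, they go onto the series. Solvent-only colonies must become null again, and wild type must be indifferent to the doses.

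Third, I'll record cell shape, subapical cell length and caulonema frequency on day five, move colonies to ammonium-free medium at unchanged doses, and look for gametophores at four weeks. Wild type will tell me whether those timings suit this species. Parallel liquid cultures may reveal shoots at lower doses.

Fourth, I'll calculate the fraction restored as transgene transcripts divided by the sum of all family transcripts in wild type. It could level off below one. It could also be high enough to disrupt growth, so stunted colonies won't automatically get more estradiol.

Finally, I'll order the steps by the dose where each first appears, since RT-qPCR may not distinguish the lowest treatments. The partial knockouts give me an independent check, and I'll treat surplus caulonemata as a possible sign of incomplete rescue.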